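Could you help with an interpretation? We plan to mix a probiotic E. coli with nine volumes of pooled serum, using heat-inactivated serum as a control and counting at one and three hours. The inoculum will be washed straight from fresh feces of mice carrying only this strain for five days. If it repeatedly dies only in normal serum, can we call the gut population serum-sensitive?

Claims like yours often rest on cells raised somewhere other than the site of interest. Because organisms retain their recent physiology, such substitutes can mislead. A probiotic killed after growth in LB, for instance, can multiply in serum after glucose minimal medium, which seems closer to the gut state.

That error requires an intervening culture, and you have none. Your bacteria come directly from the population you want to describe.

So yes, take the usual reading. Divide each count by its starting count, with values below one indicating killing, and use the heated control to estimate complement's contribution. Report that the strain, as recovered from these mice, is sensitive to that serum, and run the experiment as planned.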